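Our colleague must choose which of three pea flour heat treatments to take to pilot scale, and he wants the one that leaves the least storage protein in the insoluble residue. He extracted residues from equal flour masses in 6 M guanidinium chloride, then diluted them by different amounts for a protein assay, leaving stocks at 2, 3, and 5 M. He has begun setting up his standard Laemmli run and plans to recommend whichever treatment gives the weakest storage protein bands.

A quick ranking from that gel could mistake a salt artifact for an effect of heating. Guanidinium precipitates the detergent and impairs stacking, and his lanes would each contain a different amount, so a weak or smeared band could point to the wrong process.

He can still use the stocks without purifying them. For each 50 µL, the 2 M stock needs 10 µL of 8 M guanidinium and the 5 M stock needs about 33 µL of water, bringing all three to 3 M. Loads should represent equal flour masses after every dilution is counted.

After boiling with a quarter volume of 5× Laemmli buffer, he should load quickly and hold at 80 V until the wells show a deposit and the dye has crossed into the stacking gel. He then switches off, flushes away the deposit, refills with fresh running buffer, and completes the run for Coomassie staining.

Recovery with this lightly tested procedure is unknown. Before trusting even a rough ranking, he should compare known proteins with and without guanidinium in lanes set well apart.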